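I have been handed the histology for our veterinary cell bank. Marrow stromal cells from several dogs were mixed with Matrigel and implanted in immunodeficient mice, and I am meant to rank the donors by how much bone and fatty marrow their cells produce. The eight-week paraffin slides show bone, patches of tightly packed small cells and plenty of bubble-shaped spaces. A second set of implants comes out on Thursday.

What was in those bubbles before processing? It could have been lipid, but gel can survive eight weeks and look equally empty. If I rank by hole area, I might really be ranking how slowly the Matrigel cleared.

Thursday is my chance to freeze tissue for Oil Red O, since the existing blocks have lost their lipid. I can still stain those blocks for perilipin. I will process dog and mouse fat identically as positive controls. A space earns the name adipocyte if it has a perilipin rim and the lipid stain agrees. If both are negative while the controls work, I will write "non-adipocytic, probably residual matrix." The evidence for this mimicry is narrow, and ossicles can contain real fat, so my stains must decide.

The packed cells could be inflammatory. I will compare them with mouse femoral marrow, looking for sinusoids, megakaryocytes and precursors of several lineages, before calling them marrow-like.

Finally, no dog gets credit for bone or fat without a canine-specific marker in that tissue. I expect the blood cells to be murine.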